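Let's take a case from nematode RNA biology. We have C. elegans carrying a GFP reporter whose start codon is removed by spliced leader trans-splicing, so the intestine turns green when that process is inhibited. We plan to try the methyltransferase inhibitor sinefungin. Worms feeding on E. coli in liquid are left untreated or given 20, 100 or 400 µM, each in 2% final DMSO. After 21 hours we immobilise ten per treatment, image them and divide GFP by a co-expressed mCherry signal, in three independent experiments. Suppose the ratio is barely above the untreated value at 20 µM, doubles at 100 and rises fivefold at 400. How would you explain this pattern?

Sinefungin resembles S-adenosylmethionine, so it can inhibit many methyltransferases, including those that modify RNA caps and spliceosomal RNAs. That gives it a plausible route to trans-splicing, since the spliced leader RNA carries a methylated cap. When trans-splicing falters, more reporter transcripts keep their start codon and make GFP.

The drug could also affect your denominator by reducing mCherry expression. To explain the top dose alone, however, mCherry would have to fall by 80% in 21 hours while GFP stayed level. That is unlikely for a stable protein and would be obvious in the separate channels.

The bacteria are exposed too, and might consume the drug or become poorer food. Consumption would mainly shift the curve towards higher doses. Poor feeding or toxicity could increase gut autofluorescence, but a fivefold rise would probably require visibly sick worms, with granular signal that differs from reporter GFP.

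Finally, 2% DMSO can stress worms and increase uptake, and immobilisation can cause fluorescence if animals die on the slide. Provided your untreated worms also receive DMSO, as I read your plan, and all groups are imaged promptly, these shared steps should not generate a graded response.

I would explain the pattern as dose-dependent inhibition of spliced leader trans-splicing, with little effect at 20 µM and substantial inhibition at 100 and 400 µM. The high concentrations are unsurprising for a polar compound that must enter a worm and compete with cellular S-adenosylmethionine. The fivefold rise does not give the fraction of splicing blocked or identify the methyltransferase involved. RT-qPCR for transcripts retaining their outron would confirm the effect directly.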